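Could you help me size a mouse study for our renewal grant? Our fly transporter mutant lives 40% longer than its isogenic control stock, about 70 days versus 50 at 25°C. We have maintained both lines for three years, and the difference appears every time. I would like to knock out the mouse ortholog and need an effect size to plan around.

Verify that 40% before budgeting any mice. Nora virus often persists unnoticed in fly stocks, and limited evidence suggests that infected controls can inflate a mutant's apparent lifespan by 30–60%. Fifty days is suspiciously short, and repeats preserve the infection.

Run RT-qPCR on three-week-old or older flies from both lines. If either is positive, bleach both lines' embryos (3%, three minutes), rinse twice, and supply cultured commensals, never untested feces. Retest offspring and aging cohorts, because infection returns. Remeasure survival. If the control catches up, this result cannot justify the mouse study.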